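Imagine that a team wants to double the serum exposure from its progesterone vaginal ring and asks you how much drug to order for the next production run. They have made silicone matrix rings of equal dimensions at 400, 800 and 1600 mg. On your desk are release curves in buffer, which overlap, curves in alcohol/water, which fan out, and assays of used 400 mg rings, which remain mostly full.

Before ordering anything, ask whether any loading can double delivery. Less than a millilitre of vaginal fluid can apparently saturate even while absorption continues. Release then plateaus, however well sink tests separate the rings. Those overlapping buffer curves are your warning, so provisionally predict unchanged exposure. They aren't proof, so assay worn rings at the higher loadings. For each loading separately, divide the fitted sink rate constants by whatever factor reproduces the mass lost during wear. Predict serum levels from those slowed curves. If released mass stays flat, extra progesterone is wasted.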